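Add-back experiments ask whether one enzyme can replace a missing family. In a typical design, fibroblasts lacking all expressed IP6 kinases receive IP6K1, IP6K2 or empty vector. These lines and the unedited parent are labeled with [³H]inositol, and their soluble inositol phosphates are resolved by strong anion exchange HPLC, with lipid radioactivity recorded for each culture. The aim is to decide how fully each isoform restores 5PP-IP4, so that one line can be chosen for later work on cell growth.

A quick percentage of the parental peak would credit even the empty vector with partial rescue. Removing every IP6K can eliminate most of the resting signal at the 5PP-IP4 position, but an unidentified remnant continues to elute there. A generous integration window adds a second error. The preceding peak, I(2,3,4,5,6)P5 or the enantiomeric I(1,2,4,5,6)P5, can be elevated in kinase-free cells, making rescued and unrescued lines look alike.

Begin by locating both peaks with standards and summing their fractions separately. Check that the vector line has no detectable IP6K3, IP7 or IP8. Next, divide counts at the 5PP-IP4 position by lipid radioactivity and then by the parental value from the same labeling. If the vector line gives R and an add-back gives A, the fraction restored is (A − R)/(1 − R). Average at least three labelings, comparing isoforms at similar expression levels.

This calculation treats the remnant as identical in all lines, which has not been established. The underlying pattern also derives from only one human line. Fibroblasts may show a smaller fall, and if their measured R approaches 1, the rescue estimate becomes unreliable.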